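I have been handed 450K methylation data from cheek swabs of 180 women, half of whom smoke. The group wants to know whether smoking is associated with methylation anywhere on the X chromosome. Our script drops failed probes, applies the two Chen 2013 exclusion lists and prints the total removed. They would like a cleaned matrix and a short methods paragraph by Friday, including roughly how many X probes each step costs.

A quick answer would multiply the array-wide polymorphism exclusion rate by the 11,232 X probes and might report over a thousand removed. The real number would be zero. Chen's polymorphic list has no X or Y entries, so variant-affected probes would remain, and a genotype imbalance between the groups could pass for a smoking effect. The cross-reactive companion covers both chromosomes, which would hide the gap in a combined total.

So I will join each list to the manifest separately and count unique probes by chromosome. For X, I need a recent variant annotation that demonstrably has entries there, ideally covering each probe's last five bases and extension site. At a minor allele frequency above 1%, I expect to lose roughly 150–180 probes. Lists define polymorphism differently, so that is only a plausibility check and cannot tell me how many are truly affected.

Friday's paragraph will give each list's reference version, the frequency threshold and the removals I actually counted. The autosomal filtering can stay as it is.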